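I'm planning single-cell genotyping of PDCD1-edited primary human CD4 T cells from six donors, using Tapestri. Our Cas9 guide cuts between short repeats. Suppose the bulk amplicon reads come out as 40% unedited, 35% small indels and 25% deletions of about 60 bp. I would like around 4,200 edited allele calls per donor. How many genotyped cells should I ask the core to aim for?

Most people would divide 4,200 by two alleles per cell and by 0.60, giving 3,500 cells. With so many long deletions, that could be far too few. Tapestri reports markedly fewer edited alleles than bulk at one such PDCD1 site in primary human T cells, where deletions above approximately 40 bp are less frequent in the single-cell calls. Your guide and amplicon may behave differently, so check before booking all six donors.

Have the core sequence one donor's edited pool by both methods, with replicates. Overlay the indel-length histograms, each scaled to its total allele count. If the single-cell histogram drops below bulk only at long deletions, by more than replicates differ, use its editing rate. If the two match, use 0.60. Either way, the number of genotyped cells needed is 4,200 / (2 × rate).

For now, enter the bulk small-indel fraction, 0.35. This uncalibrated figure treats every long deletion as missed and may overstate your needs. Request a quote for 6,000 genotyped cells per donor, and schedule the pilot first.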